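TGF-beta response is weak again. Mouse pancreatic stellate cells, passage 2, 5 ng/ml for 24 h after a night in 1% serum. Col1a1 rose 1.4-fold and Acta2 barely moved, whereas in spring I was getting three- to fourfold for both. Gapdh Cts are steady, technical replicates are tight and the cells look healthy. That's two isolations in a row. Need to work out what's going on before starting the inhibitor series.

My best bet is that your controls are already activated. By passage 2 on plastic, stellate cells often have high Acta2 and make their own TGF-beta, leaving little room for induction. Compare the untreated delta Cts with those from spring. If both genes now come up one or two cycles earlier relative to Gapdh, while treated values are similar, that's your answer. Use primary cells around days 3 to 5 or passage 1, and check whether the serum lot or total time in culture has changed.

Next most likely is weak TGF-beta, especially if both isolations got the same ageing stock. That would leave the baseline unchanged and lower the treated values. Reconstitute a new vial as the supplier directs, usually in 4 mM HCl with 0.1% BSA, and keep single-use aliquots in low-binding tubes at minus 80. The third possibility is density, since crowded cultures can respond less, so treat at about 60 to 70% confluence.

One plate should settle it. Run vehicle, old and new TGF-beta at 5 ng/ml, and 10 µM SB431542 alone, starting the inhibitor when you reduce the serum. Collect protein at 45 to 60 minutes for phospho-Smad2, and RNA at 24 and 48 hours, adding Serpine1 as a sensitive readout. If only the new ligand works, replace the stock. If both induce phospho-Smad2 and Serpine1 but Acta2 stays flat, the cells are near their ceiling. A lower baseline with SB431542 points to autocrine TGF-beta, though activation driven by stiffness may persist.

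If earlier cells still respond poorly, try 0.2 to 0.5% serum and a 48-hour treatment, or grow them from isolation on collagen-coated gels of about 1 to 2 kPa. Hold the inhibitor series until two preps give roughly threefold again, and include inhibitor-only wells so you can separate blocked induction from a falling baseline.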